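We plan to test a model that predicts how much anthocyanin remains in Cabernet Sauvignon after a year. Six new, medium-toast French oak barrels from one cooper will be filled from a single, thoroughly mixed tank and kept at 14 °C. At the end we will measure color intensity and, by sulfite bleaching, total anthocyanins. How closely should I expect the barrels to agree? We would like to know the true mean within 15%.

Most people would first ask whether the barrels start with the same wine, but your mixed tank takes care of that.

I would look instead at the outcome that you calculate by difference. Whenever two quantities nearly cancel, their variation survives while most of their size disappears, so the answer is proportionally much less steady than either input.

Your assay takes total pigment color in acid and subtracts scaled sulfite-resistant color. Once about half the pigment has polymerized, little remains, and this probably exaggerates modest differences among barrels. Your mean could land well above or below the truth. You might discard a good model, or accept a poor one because its prediction falls inside a very broad interval.

Expect a coefficient of variation (CV) near 3% for color intensity, but allow 30–50% for these anthocyanin values, even with one cooper. At a typical 37%, six barrels give a 95% interval of ±39%, and reaching ±15% takes about 26.

Before ordering twenty more, sample individual barrels of a similar year-old wine and run sulfite bleaching alongside liquid chromatography (HPLC) or the pH-differential assay. Those methods can give CVs of 3–10% in other wines, although the evidence is thin and the gap unexplained. If your pilot gives 10% or less, adopt that assay, and your six barrels should suffice.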